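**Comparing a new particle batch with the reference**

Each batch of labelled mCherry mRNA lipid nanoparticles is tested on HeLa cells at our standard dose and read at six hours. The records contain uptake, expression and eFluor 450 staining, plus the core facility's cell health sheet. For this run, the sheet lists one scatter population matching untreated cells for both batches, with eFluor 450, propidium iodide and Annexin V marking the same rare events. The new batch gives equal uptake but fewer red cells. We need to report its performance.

1. Read the health sheet before interpreting the difference. Uptake without expression can mislead when particles produce an injured population with reduced forward scatter, because eFluor 450 may leave some of those cells in the live gate. This run has no such population and its stains agree on treated cells, so standard analysis applies.

2. Exclude debris, doublets and eFluor 450-positive events as usual. The dye is identifying the damaged cells adequately, and no further staining or correction is needed.

3. Set particle and mCherry thresholds from the negative controls. Hold them constant across batches so that the percentages are comparable.

4. Divide mCherry-positive live singlets by all live singlets. Give median particle fluorescence alongside this value to distinguish uptake from productive delivery.

5. Report that the new batch transfects fewer viable cells at six hours despite equal uptake. Slower expression and poorer endosomal escape are reasonable possibilities to pursue, although this measurement proves neither.

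6. State the dose and harvest time, since the evidence of cell health applies to those conditions.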